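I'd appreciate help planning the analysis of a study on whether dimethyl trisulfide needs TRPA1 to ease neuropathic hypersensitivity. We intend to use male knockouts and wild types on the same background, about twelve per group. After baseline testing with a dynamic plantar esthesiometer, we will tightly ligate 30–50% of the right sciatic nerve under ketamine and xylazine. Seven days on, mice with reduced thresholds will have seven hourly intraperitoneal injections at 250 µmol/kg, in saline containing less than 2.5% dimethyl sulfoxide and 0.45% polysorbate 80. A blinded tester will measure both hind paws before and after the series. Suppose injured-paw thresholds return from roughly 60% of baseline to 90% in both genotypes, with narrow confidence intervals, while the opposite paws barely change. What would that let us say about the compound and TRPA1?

The esthesiometer records the force at which a mouse withdraws, so a higher threshold can reflect less hypersensitivity or a slower, drowsier animal. Sedation is worth considering after seven doses of a reactive sulfur compound. However, enough sedation to lift the injured paw by half should also lift the opposite paw. Provided those readings sit below the instrument's cutoff, their stability makes this explanation unlikely.

The vehicle could also contribute, since dimethyl sulfoxide has some analgesic activity and repeated injections are stressful. To explain your result, though, the procedure would have to erase three quarters of the deficit while sparing normal sensation. That is a lot to expect from such dilute solvent and detergent, and stress analgesia would tend to affect both sides. A small contribution is plausible, but masking is no real concern when recovery is this large.

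Selecting mice for low thresholds also invites some rebound on retesting. Yet partial ligation produces a deficit that ordinarily lasts weeks, and a 40% drop is large compared with the usual noise in averaged readings. With an inactive compound, I would expect injured paws to stay near 60%, perhaps gaining several points. If the compound needed TRPA1, the knockouts would stay there while the wild types recovered. Your knockouts start equally hypersensitive, so they offer a fair test.

The result would therefore support the reading that dimethyl trisulfide eases mechanical hypersensitivity without requiring TRPA1, in male mice at this dose and time after injury. Analyse the genotype by time interaction for the injured paw, and report the confidence interval for the difference in recovery, which bounds any TRPA1 contribution you could have missed. Vehicle-treated mice of each genotype would establish exactly how much recovery belongs to the compound, though they are unlikely to overturn this reading. You could not conclude that the compound never activates TRPA1, or identify which target it uses instead.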